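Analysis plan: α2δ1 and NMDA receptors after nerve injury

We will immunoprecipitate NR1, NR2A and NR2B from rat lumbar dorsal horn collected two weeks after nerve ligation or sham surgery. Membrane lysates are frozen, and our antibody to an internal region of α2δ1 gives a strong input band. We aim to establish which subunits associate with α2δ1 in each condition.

**Detection.** Every precipitate will be scored with an α2 N-terminal antibody and confirmed with a δ1 antibody. The internal antibody will be supplementary, because it could recognize α2δ1 in the input yet miss the pool bound to one subunit, creating false selectivity. Reduced eluates will be divided among three gradient gels, each including input and control IgG precipitate, and transferred to 0.2 µm PVDF.

**Decision rules.** A subunit will count as associated when both main probes reproducibly exceed IgG, whatever the internal result. We will report no detectable association only if all three are negative despite good bait capture. Other patterns will remain unresolved. An NR2 positive without NR1 will be reinvestigated, since assembled receptors contain NR1.

**Checks.** Evidence for unequal recognition is limited, so we will compare unsaturated internal/N-terminal signal ratios across baits, then reload at matched N-terminal signal to exclude a sensitivity difference. We will also compare PNGase F and mock digests. Only recovery of a missing internal signal will be taken as support for masking by sugars.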